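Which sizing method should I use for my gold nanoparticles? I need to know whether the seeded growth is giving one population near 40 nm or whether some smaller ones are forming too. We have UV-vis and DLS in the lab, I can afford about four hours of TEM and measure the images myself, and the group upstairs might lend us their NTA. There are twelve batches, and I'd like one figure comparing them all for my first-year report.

Use TEM, with UV-vis and DLS as supporting checks. Scattering scales roughly with diameter to the sixth power, so DLS can easily miss small particles among 40 nm ones. I'd skip the NTA, which also struggles with seed-sized gold.

1. Run UV-vis and DLS on all twelve batches first. Expect a plasmon peak around 525 to 530 nm, with a red shoulder suggesting aggregates or nonspherical particles.
2. Prepare grids beforehand, using about 5 µL on glow-discharged carbon film. Avoid centrifugal washing if possible, because small particles get discarded with the supernatant.
3. Allow 15 minutes per grid including exchange, leaving an hour for alignment, repeats and a look at the seeds. If exchanges are slow, do the most informative batches first.
4. Image about 300 particles per batch across several grid squares, at around 0.3 to 0.5 nm per pixel. Choose fields systematically, since drying sorts particles by size.
5. Measure equivalent circular diameters in Fiji, keeping the size cutoff below your seed diameter.

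For the figure, draw twelve strips of individual points on a shared diameter axis, with a line at 40 nm. Label each with its count and the percentage below a fixed threshold, say 25 nm. Points keep a small second population visible where violins may smooth it away. Counting 300 will reveal a 5% subpopulation, while finding none puts it below about 1% on that grid.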